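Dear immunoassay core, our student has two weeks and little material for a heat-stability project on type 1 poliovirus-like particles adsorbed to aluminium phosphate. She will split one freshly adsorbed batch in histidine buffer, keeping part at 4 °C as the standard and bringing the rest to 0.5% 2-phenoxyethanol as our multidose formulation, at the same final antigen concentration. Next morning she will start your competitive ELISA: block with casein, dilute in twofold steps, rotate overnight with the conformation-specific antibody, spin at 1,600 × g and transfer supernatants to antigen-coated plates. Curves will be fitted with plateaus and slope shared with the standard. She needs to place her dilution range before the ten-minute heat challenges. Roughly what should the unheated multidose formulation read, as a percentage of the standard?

Both samples come from one batch at the same antigen concentration, so the starting expectation is 100%. A departure would require phenoxyethanol to change either the particles or the assay.

At high concentration or temperature, this mildly hydrophobic preservative can destabilise proteins, while at low levels it has little structural effect. The 0.5% used here is the customary level in inactivated polio vaccines, which retain their native D antigen during long refrigerated storage. Empty particles can be less stable than virions, so that reassurance is incomplete. Even so, one unheated night is a mild exposure, and any loss of stability is more likely to appear during the heat challenges than at baseline.

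Interference with the antibody would matter because less free antibody reaching the plate reads as more antigen. However, antibodies generally tolerate this level of preservative, and it falls with each twofold dilution, so little effect is expected through the informative part of the curve. Casein may displace some antigen from the aluminium phosphate, but both samples receive the same block, and released particles can still compete for antibody. Adjuvant content and centrifugation are also matched, and neutral phenoxyethanol should do little to electrostatic adsorption.

Sharing the slope and plateaus could misstate potency if the curves differed in shape. With the same particles, adjuvant and antibody, and little expected interference, there is no good reason to predict that for the unheated sample.

She should expect about 100% of the standard, with roughly 80 to 120% as an assumed allowance for ordinary assay variation, and use the same dilution range as for the standard. Confidence in that baseline is fairly high.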